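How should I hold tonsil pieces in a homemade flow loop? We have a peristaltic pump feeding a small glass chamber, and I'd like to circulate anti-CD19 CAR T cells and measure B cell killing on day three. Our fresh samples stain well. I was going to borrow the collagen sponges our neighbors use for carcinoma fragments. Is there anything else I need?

Embed the pieces in 0.5% agarose at 40 °C, let it set, and skip the sponges. Whatever pump you use, sponges let tonsil lymphocytes escape into the flow and give poorer viability.

Leave the gel on when you add CAR T cells at 24 hours. Although its pores seem too narrow, a few reach the tissue and measurably deplete B cells within about two days. Judge that against matched pieces given untransduced T cells. Support for this is limited, so check retention and viability in your own loop first.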